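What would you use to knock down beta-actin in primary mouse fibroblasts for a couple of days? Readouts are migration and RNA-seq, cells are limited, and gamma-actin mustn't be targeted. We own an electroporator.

I'd electroporate siRNA against the Actb 3′ UTR. It acts quickly, needs no cloning or selection, and the UTR differs substantially from Actg1, whereas the coding sequences are very similar. Pick two or three chemically modified siRNAs, check them against Actg1 and the other actins, and use the best two separately alongside a non-targeting control.

Start with about 100,000 cells in a 10 to 20 µL format, the manufacturer's fibroblast program, and 100 to 500 nM siRNA in the electroporation mix. Optimize on spare fibroblasts and keep the lowest effective dose. Collect RNA and measure migration at 48 to 72 hours, allowing up to 96 if the protein lingers. Sparse single-cell tracking saves cells and avoids confusing proliferation with migration. Use at least three independent isolates for RNA-seq.

Confirm depletion with isoform-specific antibodies, normalizing to total protein. Expect gamma-actin and smooth muscle actin to rise in compensation, which doesn't indicate mistargeting.

If electroporation costs too many cells, RNAiMAX with 10 to 20 nM siRNA usually works well. A 3′ UTR gapmer is a good independent check, and Cas9 RNP is better if you need permanent loss. I'd avoid Cas13d, since such an abundant target invites collateral RNA cleavage that would confound both readouts.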